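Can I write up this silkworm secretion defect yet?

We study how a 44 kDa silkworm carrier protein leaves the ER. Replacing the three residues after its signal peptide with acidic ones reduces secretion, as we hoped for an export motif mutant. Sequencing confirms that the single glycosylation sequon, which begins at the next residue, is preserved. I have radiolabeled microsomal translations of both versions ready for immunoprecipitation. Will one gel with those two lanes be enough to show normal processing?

Two lanes will not settle it, because your substitution may have removed the glycan along with the motif. An intact sequon can go unused when acidic residues separate it from a nearby cleavage site, even while cleavage proceeds normally. The mutant then runs roughly 2–3 kDa below wild type. Nor should you expect freeing the site from the receptor to improve glycosylation, since wild type can be glycosylated while able to bind its receptor there co-translationally.

Build three more constructs. Standard A has glutamine in place of the acceptor asparagine. Standard B is A plus your acidic substitution. Standard C is A plus a mutation that blocks signal cleavage.

Translate these alongside your original pair, and treat half of each reaction with proteinase K. Trust the protected bands. Precursor that never entered the ER can follow membranes into the immunoprecipitate, and its signal peptide, at about 0.11 kDa per residue, can mimic a glycan. Load everything on one gel and run the 17 or 26 kDa marker off the bottom.

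The most useful comparison is your mutant against B. Running above B means it carries a glycan. Matching both A and B, beneath wild type, means it is cleaved but has none. Should A and B disagree, C helps you decide whether cleavage failed or charge altered mobility.

Follow with Endo H. A glycosylated mutant drops, whereas an unglycosylated one holds still as wild type comes down to about its level. Do run this check, because labs have had mixed results, acidic mutants differ, and the support for loss is narrow in vitro evidence. Digest material from your cells too, using PNGase F for secreted protein.

If the glycan is gone, show that A still binds the receptor and is secreted. Then compare A with B to isolate the motif's contribution, especially in crosslinking assays, where losing a nearby site can itself raise the signal.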